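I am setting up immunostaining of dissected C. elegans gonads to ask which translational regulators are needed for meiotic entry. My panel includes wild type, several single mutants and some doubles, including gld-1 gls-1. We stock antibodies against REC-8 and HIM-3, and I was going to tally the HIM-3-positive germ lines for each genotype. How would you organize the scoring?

Get a phospho-specific SUN-1 antibody first. Germ cells in gld-1 gls-1 enter meiosis without detectable HIM-3, so your tally could show a complete block where none exists. Loss of RNA regulators can silence a marker while sparing the event it reports.

Co-stain for phospho-SUN-1, REC-8 and DNA. Call entry wherever nucleoplasmic REC-8 drops strongly, crescent-shaped nuclei appear and nuclei past that point show envelope phospho-SUN-1, regardless of HIM-3. Disregard isolated stained nuclei, which may be mitotic. Only one allele combination is known to behave this way, so try both markers on uncharacterized genotypes.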